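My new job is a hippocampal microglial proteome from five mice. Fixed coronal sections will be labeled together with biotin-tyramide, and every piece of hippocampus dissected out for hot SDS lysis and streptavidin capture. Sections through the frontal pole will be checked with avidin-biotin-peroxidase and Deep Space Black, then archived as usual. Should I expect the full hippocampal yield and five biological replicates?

Treated tissue is being retired from a later measurement, and that makes me pause. Tethered labels often remain recoverable when people think them gone. Indeed, sections given this stain can still be enriched after hot SDS lysis, probably because avidin releases the biotin, so shelving them can waste material.

Could their usability change my numbers, though? Only if they held some of the tissue I'm measuring, and the frontal pole contains no hippocampus. Their biotin may be perfectly recoverable, but they offer neither more hippocampal protein nor another mouse.

I expect the full yield and five biological replicates. The check sections can go into the archive as planned.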